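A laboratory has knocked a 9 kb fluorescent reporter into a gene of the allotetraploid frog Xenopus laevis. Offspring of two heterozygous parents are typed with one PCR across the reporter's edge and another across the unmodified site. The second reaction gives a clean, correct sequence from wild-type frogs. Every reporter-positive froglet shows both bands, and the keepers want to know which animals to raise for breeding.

Sequence the unmodified-site band from the two-band froglets themselves. The reason follows from template competition. While one intact allele remains, it matches the primers perfectly and dominates, so wild-type reads look clean. With both alleles interrupted, the target is too long to amplify, and its homeolog in the other subgenome can supply a same-sized band. Only bases that distinguish these copies reveal the source. Target bases therefore support a heterozygote, while homeolog bases indicate a probable homozygote. If a dozen or more carriers all read as target, suspect an abnormal insertion.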